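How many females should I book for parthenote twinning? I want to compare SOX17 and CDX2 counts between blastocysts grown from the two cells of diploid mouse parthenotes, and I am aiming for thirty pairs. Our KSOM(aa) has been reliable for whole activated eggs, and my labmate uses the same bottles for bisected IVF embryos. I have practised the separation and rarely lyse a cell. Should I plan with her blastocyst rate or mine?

Use neither. Embryos that are both activated and split can mostly fail in KSOM(aa) that suits both of your groups, however clean the separation. Buy a single-step human IVF medium, with SAGE 1-Step as a first choice, plus another such as CSC. Put around 25 split parthenotes in each, drawn from the same activations, and score how many pairs make two blastocysts at 72 hours. Book females only afterwards, using that proportion's lower confidence bound and allowing for handling losses. Just one lab's work supports this, so trust your own counts.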